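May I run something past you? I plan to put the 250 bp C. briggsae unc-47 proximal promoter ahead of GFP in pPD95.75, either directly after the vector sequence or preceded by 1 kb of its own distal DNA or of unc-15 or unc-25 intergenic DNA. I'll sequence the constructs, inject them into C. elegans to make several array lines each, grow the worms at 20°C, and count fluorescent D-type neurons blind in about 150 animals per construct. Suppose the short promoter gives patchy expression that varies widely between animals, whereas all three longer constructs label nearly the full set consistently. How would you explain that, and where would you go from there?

Let's draw the four constructs and mark what sits upstream of the same 250 bp. In one we have bacterial vector, and in three we have nematode intergenic DNA. The short promoter already finds D-type neurons, so it holds the cell-identity information, while the added DNA improves reliability. We might credit a shared neuronal enhancer in the unc-25 fragment, but that hardly explains unc-15, a muscle gene.

Could we just be seeing array mosaicism or copy number? Either can make one line patchy, but it would have to sort with construct across several independent lines, which is unlikely. Comparing lines, with a co-injected red marker for the same neurons, would confirm that dark cells still carry the array.

Could the backbone repress the promoter, with any insert serving as a spacer? All three additions do move it away, so these constructs cannot exclude that. However, this vector routinely supports compact promoters, and every construct ends up in an array full of backbone copies. We would need a strong, very short-range repression, which is possible but not my first choice. It would also leave our main inference intact, that the promoter's own distal sequence is replaceable.

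So we would conclude that the proximal promoter specifies where expression occurs, and that upstream context makes it consistent without needing unc-47-specific sequence. The likeliest shared property is AT-rich composition that favours accessible chromatin, although that mechanism remains a hypothesis. Next we would compare 1 kb synthetic inserts of high and low AT content, plus shuffled distal DNA. Rescue by only the AT-rich and shuffled inserts would support composition, rescue by everything would support spacing, and rescue by only natural fragments would suggest shared motifs. We would then repeat the key constructs as backbone-free single copies at one site, measuring brightness as well as cell counts.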